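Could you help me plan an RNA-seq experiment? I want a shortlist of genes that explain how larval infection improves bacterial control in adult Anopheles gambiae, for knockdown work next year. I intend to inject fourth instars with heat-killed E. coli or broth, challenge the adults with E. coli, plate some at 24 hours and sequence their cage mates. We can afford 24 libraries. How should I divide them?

Change the larval inoculum before allocating any libraries. In this mosquito, heat-killed E. coli scarcely affects adult loads, at least for the one colony, dose and heat treatment where this is known. Live E. coli brings them down by about 60–80%. Your design therefore risks sequencing adults that lack the improvement you want to explain. Rear live-injected, broth-injected and untreated groups, keeping heated cells as a plating comparison only. Compare loads within each sex, divide the libraries among those three main groups, and draw your shortlist from the live group's differences from both controls.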